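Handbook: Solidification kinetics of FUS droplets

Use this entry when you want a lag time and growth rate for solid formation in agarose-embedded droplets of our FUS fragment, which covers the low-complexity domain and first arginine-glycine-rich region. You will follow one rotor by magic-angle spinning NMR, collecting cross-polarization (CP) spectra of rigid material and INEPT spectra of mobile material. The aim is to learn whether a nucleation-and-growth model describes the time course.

Do not enter INEPT as the model's remaining monomer. In these droplets it strengthens and sharpens over weeks even though solid has built up, which monomer depletion cannot describe. Not every lab finds this, so step 5 checks it in your preparation.

1. Freeze some starting material and weigh the packed rotor. These are your baselines for cleavage and drying.

2. Collect both spectra repeatedly from packing through 48 hours, then on days 37 and 73. Use 278 K and 17 kHz spinning, with room-temperature storage. Start promptly, because CP can reach half its two-day value in roughly four hours.

3. Keep settings identical, measure an intensity reference and reweigh at each session. Integrate the signals, since sharpening alone raises peak heights.

4. Fit each signal with its own curve. This step matters most: CP can double early on while INEPT loses only about a tenth, and INEPT can still be growing after CP plateaus. Leave the CP intercept free, as solid may already be present, and do not extend early slopes to later weeks. Assign CP about 10% session uncertainty and determine the INEPT uncertainty from repeat measurements.

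5. Compare INEPT when fresh, at two days and at five weeks. If no increase exceeds your uncertainty, fit the observed trend and go to step 8.

6. Otherwise, finish day 73 and run the rotor contents next to the frozen material on a peptide-resolving gel. Proteolysis might be supplying mobile fragments, and clean supernatant from a parallel tube cannot rule that out inside the rotor.

7. If new bands appear, flag possible degradation and repeat under sterile conditions with protease inhibitors. If protein and weight are both preserved, describe the increase as a feature of this sample's aging, without a mechanism.

8. Uncalibrated intensities are not concentrations, so test the nucleation curve against CP alone and report its parameters as describing CP signal growth.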